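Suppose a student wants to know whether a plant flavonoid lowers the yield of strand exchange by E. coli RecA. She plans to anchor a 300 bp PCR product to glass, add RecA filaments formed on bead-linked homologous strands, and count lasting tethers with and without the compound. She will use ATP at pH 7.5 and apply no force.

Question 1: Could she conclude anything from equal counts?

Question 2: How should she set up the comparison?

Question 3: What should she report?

Answer 1: A quick verdict of "no inhibition" could miss a real inhibitor. Her PCR product is blunt, and such short targets give only about a third as many stable tethers as tailed ones at pH 6.5. At pH 7.5, going by bench experience, they give next to none, leaving the compound little to reduce.

Answer 2: She should anneal a shorter outgoing strand to the middle of a 5′-digoxigenin anchor, leaving 35–40 nucleotides single-stranded at each end, both complementary to the invading strand. After gel-purifying this target, she should run compound, solvent-only and RecA-free chambers. Roughly 10–20% of encounters should become stable with solvent alone, and 1–3% without RecA.

Answer 3: She should record for 15 minutes, wash without RecA or nucleotide, and divide surviving tethers by all encounters over 200 ms. Only survivors whose Brownian motion matches a full-duplex standard are products, normally about two thirds. She should report both stable tethers and products per encounter for each chamber.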